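A crop scientist would naturally assume that either face of a wheat leaf gives the same estimate of its water. Yet some reflectance indices make the underside look wetter, probably because structure or composition also affects the wavelengths used. The gap can exceed the effect of irrigation.

Neuroscientists face a similar surprise when estimating how strongly activity spreads through a brain. With slow imaging of a fixed set of neurons, recording too few lowers the estimate. In each case, an unadvertised ingredient of the score can manufacture a difference between groups.

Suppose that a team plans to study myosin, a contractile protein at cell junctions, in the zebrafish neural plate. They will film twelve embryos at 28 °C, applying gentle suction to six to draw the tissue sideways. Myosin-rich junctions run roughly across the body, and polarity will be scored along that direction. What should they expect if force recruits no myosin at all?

They might still see a rise. Their treatment can change where junctions point, and their score rewards pointing the right way. Alignment is the extra ingredient, like leaf face or neuron count, and could be mistaken for a molecular response to force. Swinging a bright junction from 30° off the axis into line doubles its projected contribution.

In fruit fly embryos, a tissue-scale pull can rotate myosin-rich junctions and raise projected polarity without any additional recruitment. Results are mixed between laboratories, and in fish the effect is a suspicion, to be checked by comparing junction angles. The team should fit a wave repeating every 180° to each cell's junction brightness, and record its height and direction before averaging anything. They should test recruitment using that height, the unprojected amplitude, and how fast it changes, then analyse direction separately. A rise seen only after projection would point to rotation.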